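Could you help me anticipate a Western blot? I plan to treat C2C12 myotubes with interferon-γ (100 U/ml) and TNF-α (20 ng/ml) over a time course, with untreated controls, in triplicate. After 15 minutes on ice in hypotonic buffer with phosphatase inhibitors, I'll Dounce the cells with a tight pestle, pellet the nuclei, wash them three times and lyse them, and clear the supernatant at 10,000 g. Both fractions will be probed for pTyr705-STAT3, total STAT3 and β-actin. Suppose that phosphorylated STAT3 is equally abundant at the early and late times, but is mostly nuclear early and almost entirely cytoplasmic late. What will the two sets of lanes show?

Let's draw two blots, nuclear and cytoplasmic, and follow the protein through the preparation. Swelling and Douncing release soluble STAT3 into the supernatant, while STAT3 retained in nuclei goes into the pellet. Phosphatase inhibitors and cold should preserve pTyr705 in both.

Could cytoplasmic material in the pellet imitate nuclear entry? Myotubes are large, and unbroken fragments can sediment with nuclei. To erase our late shift, though, the pellet would have to retain something approaching half the cytoplasmic STAT3. After a tight pestle and three washes, we would expect roughly a few percent to a tenth. Carryover should also be similar at both times, so it could add a faint late nuclear band but would not create a strong one only early.

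We could also err in the other direction, because STAT3 that is not bound to chromatin can leak from nuclei during washing. That may weaken the early nuclear band, but we would have to lose nearly all of it to hide the change, which is unlikely in a cold, low-salt preparation. β-actin won't measure either error, since it normally appears in both fractions. A look at the homogenate under the microscope, plus tubulin and histone H3 probes, would check breakage and separation.

So we should see the redistribution. In the nuclear lanes, pTyr705-STAT3 at about 88 kDa will be strong early and faint or absent late. In the cytoplasmic lanes, it will be weaker early and strong late, with untreated controls showing little in either fraction. Total STAT3 should remain prominent in the cytoplasm, with a smaller early nuclear rise, and β-actin should be steady within each set. We should compare times within each fraction, because equal protein loading overrepresents the nuclei, and the two signals will add to a roughly constant total only after correction to cell equivalents.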